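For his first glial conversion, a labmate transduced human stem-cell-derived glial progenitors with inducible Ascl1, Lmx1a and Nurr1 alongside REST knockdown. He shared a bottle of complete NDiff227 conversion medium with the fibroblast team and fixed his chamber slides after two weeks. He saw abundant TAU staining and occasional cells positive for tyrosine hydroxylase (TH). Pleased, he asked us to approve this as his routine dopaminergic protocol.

We would replace the shared bottle first. Abundant TAU says little about dopaminergic identity, and CHIR99021, though useful for fibroblasts, reduces TH conversion in glial progenitors. He should switch on day 3 to Neurobasal containing B27 and growth factors, keeping doxycycline at 2 µg/mL from the day after transduction. CHIR99021, SMAD inhibitors and valproate should all go. A gain of around tenfold is a reasonable expectation, although the evidence is narrow. He can confirm it by counting day 14 TH cells in both media across independent batches.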